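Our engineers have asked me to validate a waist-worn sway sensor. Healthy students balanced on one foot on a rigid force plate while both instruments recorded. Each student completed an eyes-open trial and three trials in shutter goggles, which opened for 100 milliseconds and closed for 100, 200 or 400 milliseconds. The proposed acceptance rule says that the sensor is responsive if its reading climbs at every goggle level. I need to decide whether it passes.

An accurate sensor could fail that rule. Dividing closed time by cycle time gives 50%, 67% and 80% occlusion, but inverting the cycle time in seconds gives 5, 3.3 and 2 Hz. The flicker slows as darkness increases, so I can't assume rising difficulty. For healthy people in this stance, I expect one jump from baseline and then little change. I'll treat the levels as unordered, use the plate's velocities to establish which conditions really differ, and judge the sensor on whether it tracks those differences.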